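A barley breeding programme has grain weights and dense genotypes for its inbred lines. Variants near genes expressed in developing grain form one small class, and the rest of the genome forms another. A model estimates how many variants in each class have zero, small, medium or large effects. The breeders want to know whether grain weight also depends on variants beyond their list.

Linked variants are inherited together. For standardized genotypes with correlation r, a causal effect b therefore gives a neutral neighbour a marginal association of rb. When b is tiny, noise obscures which is responsible, and the larger class offers many substitutes. BayesRC can thus fit hundreds or thousands of effects outside a complete list.

Since the amount varies, measure it. Simulate grain weights on your genotypes, matching heritability, with every causal variant listed. Move increasing fractions outside, refit replicates, and report all scenarios matching your counts. An all-inside match means the counts establish neither missed signal nor completeness.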